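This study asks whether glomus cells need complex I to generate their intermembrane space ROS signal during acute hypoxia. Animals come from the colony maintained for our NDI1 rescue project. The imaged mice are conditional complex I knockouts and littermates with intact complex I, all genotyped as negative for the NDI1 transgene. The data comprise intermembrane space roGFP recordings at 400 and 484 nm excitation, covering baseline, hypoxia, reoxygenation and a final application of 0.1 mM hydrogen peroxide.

A hasty report could wrongly call these recordings inconclusive because they come from a rescue colony and lack matrix measurements. That objection applies to cells expressing NDI1. The enzyme faces the matrix and can make ROS rise there during hypoxia while the intermembrane space looks normal. None of the imaged animals carries it, so the existing probe answers our question and the standard analysis will be used.

We will subtract background at each wavelength and calculate R = F400/F484. Each cell's response will be ΔR = R(hypoxia) − R(baseline), with the hypoxic value read before reoxygenation. Positive values will denote oxidation. We will verify that any response recovers and that peroxide oxidizes the probe. Cells with flat hypoxic traces will be retained if they pass the peroxide check.

Responses will be averaged within each mouse, and the genotype difference will be reported with its confidence interval. A reversible increase in controls that is largely missing in knockouts will be interpreted as dependence of this signal on complex I.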